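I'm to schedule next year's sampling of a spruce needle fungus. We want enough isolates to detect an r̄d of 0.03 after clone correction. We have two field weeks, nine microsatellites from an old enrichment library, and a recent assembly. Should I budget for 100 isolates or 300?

A power calculation presumes that the statistic centres on zero when nothing is happening, and here that rests on unmapped markers being separate. Duplicated information shifts the centre, and extra replication then buys false positives.

Among nine equally variable markers, one fully redundant pair would contribute about 1/36, nearly our entire target. I could spend both weeks collecting evidence of clonality that was really one locus typed twice.

Our panel may be fine, but that of *Lecanosticta acicola* has MD11 inside MD1 and MD6 overlapping MD10, reducing ten markers to at most eight independent loci. So before fixing a number, I'll align our primers to the assembly and keep one marker from each overlapping or adjacent group. I'll calculate the sample size for the surviving set, and specify that same set for defining genotypes, clone correction and testing.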